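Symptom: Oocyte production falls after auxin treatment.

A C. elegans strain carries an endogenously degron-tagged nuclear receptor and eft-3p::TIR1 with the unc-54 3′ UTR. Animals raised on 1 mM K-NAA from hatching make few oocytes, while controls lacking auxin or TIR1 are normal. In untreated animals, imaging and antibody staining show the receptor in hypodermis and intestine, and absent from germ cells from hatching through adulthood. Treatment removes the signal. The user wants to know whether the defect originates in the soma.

Yes, report a somatic requirement. This driver can mislead when a target is also present in germ cells, because it can deplete that pool too. Reports of this are mixed, so such targets need their germline levels checked under auxin. Your receptor, however, is absent from germ cells throughout the treatment period, leaving nothing there to degrade. With depletion confirmed and both controls normal, the usual reading holds: the receptor supports oocyte production non-autonomously. You do not need a germline-only driver for that claim. Use single-tissue drivers if you want to identify the responsible tissue.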